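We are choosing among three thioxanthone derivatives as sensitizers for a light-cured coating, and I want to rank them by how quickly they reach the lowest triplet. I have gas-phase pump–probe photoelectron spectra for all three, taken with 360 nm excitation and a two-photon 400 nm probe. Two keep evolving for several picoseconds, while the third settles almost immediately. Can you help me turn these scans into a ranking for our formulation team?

Hold the ranking until you have checked that your probe can ionize every intermediate in each compound. Your apparent winner may be waiting in a state you cannot see. The departing electron is normally the excited one, so a vacancy in a deep orbital leaves a highly excited cation, which may cost more energy than you supply. Substituents can move that cost across the limit.

Compute the main orbital configuration of each singlet and triplet, watching for triplets that have no low singlet equivalent. Take away the excited electron to identify the cation state. At the neutral excited state's geometry, calculate the gap between the two and subtract it from 6.2 eV. A remainder near or below zero suggests a blind spot, though it does not prove one.

Test suspect compounds with extreme-ultraviolet ionization, or run all three by broadband transient absorption at 360 nm excitation in an alkane. Rank them by the growth of the assigned lowest-triplet band. Repeat in a solvent resembling your coating, both to help distinguish vibrational cooling and because the medium can change the rates substantially.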